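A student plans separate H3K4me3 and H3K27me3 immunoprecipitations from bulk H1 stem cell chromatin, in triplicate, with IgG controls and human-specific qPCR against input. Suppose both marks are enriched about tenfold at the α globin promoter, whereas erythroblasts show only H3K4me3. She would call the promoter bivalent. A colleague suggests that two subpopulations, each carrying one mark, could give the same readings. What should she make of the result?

Let's draw both pictures: one population carrying both marks, and a mixture carrying one each. Separate immunoprecipitations average over perhaps a million cells, so either picture could give two positive signals. We need to ask what the mixture would require.

Suppose, roughly, that a fully active promoter gives 50- to 100-fold H3K4me3 enrichment. To average tenfold, we need about 10 to 20% of the cells in that state, with the rest supplying H3K27me3. Now set that beside the likely supply. A healthy H1 culture might contain a few percent differentiated cells, and almost none would be erythroid. Even 1% erythroblasts at 100-fold would lift the background only to about twofold. Contaminating cells with active α globin therefore fall well short.

Could the stem cells themselves alternate between marks without expressing much globin? That is harder to exclude, and tenfold with two different antibodies does not mean equal occupancy. But the α globin promoter lies in an unmethylated CpG island, which recruits H3K4 methyltransferases even without productive transcription, and recruits Polycomb when the gene is silent. Both conditions should hold in most H1 cells. H3K27me3 also takes roughly a cell cycle to rebuild, against minutes to hours for transcriptional bursts, so brief fluctuations would not sort cells neatly into two classes. The erythroblasts fit this picture, with Polycomb lost on activation, and show that the H3K27me3 antibody is not simply recognizing H3K4me3 chromatin.

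We should therefore read the promoter as bivalent in the usual population sense, resolving to H3K4me3 alone in erythroblasts. The colleague's mixture is possible but less likely. If she wants to claim that both marks occupy the same nucleosome, she needs sequential ChIP on mononucleosomes, with an IgG control in the second step. She can report the present result as it stands without making that stronger claim.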